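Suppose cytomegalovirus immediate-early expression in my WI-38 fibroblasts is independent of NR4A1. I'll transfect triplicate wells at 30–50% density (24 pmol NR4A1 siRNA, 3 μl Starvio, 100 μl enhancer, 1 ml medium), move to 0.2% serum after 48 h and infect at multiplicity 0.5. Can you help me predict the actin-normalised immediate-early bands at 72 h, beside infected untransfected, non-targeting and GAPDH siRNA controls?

I start from the premise that losing NR4A1 has no effect on immediate-early expression, so any difference between lanes would have to come from the handling. The siRNA works out at roughly 22–24 nM, depending on the final volume, which is an ordinary dose.

My first concern is that transfection could stress the fibroblasts or induce interferon, making them less permissive. That could lower all three transfected lanes relative to the untransfected one. However, short synthetic duplexes at this dose usually provoke little response, and 48 h passes before the medium change and infection. Any shared effect would also appear in the non-targeting lane, which is the proper comparator. A sequence-specific off-target effect remains possible, but I have no particular reason to predict one.

I also wonder about cell number, since the wells keep growing for two days after transfection. If NR4A1 knockdown slowed growth, a fixed inoculum would give those wells a higher effective multiplicity, which actin normalisation would not undo. But a 20% shortfall in cells would only move the initially infected fraction from about 39% to 46%, which is hard to resolve by Western blot. It would take a conspicuous difference in density to change the picture. GAPDH knockdown is similarly unlikely to matter much, since the enzyme is abundant, depletion is usually partial, and you are normalising to actin.

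I would therefore expect clear immediate-early bands of about equal normalised intensity in all four infected groups at 72 h, with IE1 near 72 kDa and IE2 near 86 kDa if the antibody detects both. With non-targeting siRNA set to 1, the NR4A1 and GAPDH lanes should be near 1, and untransfected cells similar or slightly higher. NR4A1 and GAPDH themselves should each fall only with their own siRNA, and confirming the NR4A1 loss is what makes the unchanged viral bands informative.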